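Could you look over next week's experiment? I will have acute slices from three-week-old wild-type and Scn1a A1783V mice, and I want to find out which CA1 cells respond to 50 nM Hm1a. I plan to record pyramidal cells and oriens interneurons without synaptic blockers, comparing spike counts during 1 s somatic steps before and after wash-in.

Those counts can stay flat in responsive cells. Instead, tune Schaffer collateral stimulation until ten shocks at 1 Hz give four to six spikes, then add Hm1a without touching the intensity. Expect probability to climb to roughly 0.8 in interneurons, and to rise in wild-type pyramidal cells despite intact inhibition.

That test misses the drug in A1783V pyramidal cells, so also deliver 10 ms rheobase pulses and read threshold at 10 mV/ms. It falls in all four of your groups.

Make these two measurements your endpoints, comparing each group with time-matched vehicle.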